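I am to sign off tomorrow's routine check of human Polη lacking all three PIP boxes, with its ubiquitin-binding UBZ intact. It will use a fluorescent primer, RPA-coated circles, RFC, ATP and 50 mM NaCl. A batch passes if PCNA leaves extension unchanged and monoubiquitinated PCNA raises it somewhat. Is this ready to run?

The pass rule treats an additive as inert once the enzyme can't bind it. But an additive that changes the substrate can affect the reaction without touching the enzyme. Our clamp will still be loaded onto the DNA, where it probably obstructs the primer end. Good batches will therefore fall short of the rule, and I'd be sending them back for repurification.

So the reactions can stay, but the criteria must change. This mutant extends less with both clamps, and its UBZ cannot give stimulation without a PIP box. I'll measure the fraction of primers extended beyond a fixed length and divide each clamp lane by the no-PCNA lane. Passing will require normal basal activity and both ratios below one, with wild type above one. Equal lanes will send me to check loading and saturation, and a stimulated mutant will make me suspect a mix-up or contaminating polymerase.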